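When does collecting more evidence make a count worse? In genotyping single nuclei, accepting every well-supported molecule with a valid cell barcode can yield far more mutants than bulk DNA allows, possibly because amplification and barcode errors create spurious molecules.

In wildlife surveys, accepting every call, dropping and food pile makes empty plots seem inhabited. Each kind of sign occasionally misleads, and the errors accumulate. Both methods give ordinary cases many chances to be declared special.

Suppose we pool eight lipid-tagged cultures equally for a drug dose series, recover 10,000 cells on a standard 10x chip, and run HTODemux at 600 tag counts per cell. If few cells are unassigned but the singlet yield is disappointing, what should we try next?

Here too, one stray positive changes a classification, so small errors can add up. Each singlet is an empty plot for seven other tags, and any false detection discards it as a doublet.

More sequencing may worsen the loss. Limited evidence shows HTODemux and GMM-Demux miscalling more singlets beyond an optimal depth, probably because contamination starts to resemble signal. Unless libraries are noisy, about 100 counts usually suffice.

First calculate the expectation: 0.8% per 1,000 cells gives 8% doublets, of which seven-eighths mix samples, so 7% should be called. Then reanalyse the existing reads with demux_tags or deMULTIplex2. After any switch, look for too few doublets and excess unassigned cells, since hashSolo and relaxed hashedDrops can pass doublets, while default hashedDrops can leave good cells unassigned.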